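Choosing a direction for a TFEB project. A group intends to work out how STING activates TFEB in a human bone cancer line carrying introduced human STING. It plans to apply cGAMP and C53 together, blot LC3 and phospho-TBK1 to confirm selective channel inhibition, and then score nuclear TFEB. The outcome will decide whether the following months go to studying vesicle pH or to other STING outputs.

A phospho-TBK1 band does not show that STING has travelled through the Golgi. In U2OS cells and human fibroblasts, C53 applied with the agonist holds STING in puncta short of that organelle, yet phosphorylation can persist. Most LC3 puncta develop on vesicles that STING enters afterwards. Failed transport could therefore remove lipidation and any TFEB response, sending the project after the wrong mechanism. Trafficking results are mixed across laboratories, so test your line at your working dose.

1. Find the time of Golgi arrival. Stimulate with cGAMP and image STING against GM130 or Golgin97 over 0–120 minutes. Avoid TGN46, which moves off the Golgi upon STING's arrival in U2OS cells.
2. Move C53 to that time, before lipidation builds up. This is the essential change. For U2OS cells, deliver 1 µM cGAMP with 8 µg/mL digitonin for 5–10 minutes, restore the medium, and add C53 30 minutes after stimulation. For another line, start from the time found in step 1.
3. Stay within that window. Skip pretreatment, since C53 alone puts STING into puncta. Addition at two hours leaves existing lipidation in place.
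4. Run cGAMP alone, C53 alone, concurrent dosing and delayed dosing side by side, repeating the imaging for each.
5. Blot LC3 and phospho-TBK1 two hours after stimulation, and score TFEB in matched wells.
6. Follow deacidification with lyso-pHluorin, which reads vesicle pH and does not directly measure the channel.

In U2OS cells, the delayed dose leaves onward transport and TBK1 activation intact while nearly eliminating deacidification. It also prevents lipidation, presumably by stopping proton flow.

Commit to the vesicle pH project if TFEB activation is lost while STING still enters and leaves the Golgi. If it is lost only where STING stalls, do not choose that direction on this evidence.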